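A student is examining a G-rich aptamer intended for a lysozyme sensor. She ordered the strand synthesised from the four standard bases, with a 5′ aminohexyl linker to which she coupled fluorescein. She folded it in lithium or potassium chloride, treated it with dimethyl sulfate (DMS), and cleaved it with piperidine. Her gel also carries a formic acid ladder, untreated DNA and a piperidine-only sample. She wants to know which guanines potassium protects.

Assign the ladder bands to A and G, and the DMS bands to G, in the ordinary way. This follows from how each band is produced.

1. Begin with the bases present. Formic acid removes purines, while DMS methylates guanine at N7. Hot piperidine then breaks the backbone at the damaged sites. An extra class of band would be expected if 5-aminoallyl-dU replaced thymine, because that residue cleaves in both reactions and has to be counted. Here the amine belongs to a terminal linker and every base is standard, so C and T leave gaps.

2. Relate each break to a length. Only the piece carrying fluorescein is visible. Destroying residue n leaves a labelled piece of n−1 nucleotides, so reading up the gel moves from 5′ to 3′. Every visible fragment carries the same dye and linker, which add no rungs within the sequence.

3. Fix the numbering. The smallest pieces may be lost during precipitation, so match a distinctive purine cluster to the known sequence and count outward. A band strong only in the ladder is A, and one shared with the lithium DMS lane is G.

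4. Relate intensity to exposure. Provided most strands remain uncut, a guanine's band reflects how readily its N7 was methylated. Check the controls for prior breakage, subtract background, and divide each band by its total lane signal to correct for loading.

5. Compare the salts. Lithium disfavours quadruplexes, so the potassium intensity divided by the lithium intensity gives the fraction of reactivity that survives folding. Therefore, protection = 1 − (potassium intensity / lithium intensity).

Guanines scoring near one are candidates for the quartets, where N7 is hydrogen bonded. Once the resolved ladder bands match the count of A and G, she can report these scores as they stand.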